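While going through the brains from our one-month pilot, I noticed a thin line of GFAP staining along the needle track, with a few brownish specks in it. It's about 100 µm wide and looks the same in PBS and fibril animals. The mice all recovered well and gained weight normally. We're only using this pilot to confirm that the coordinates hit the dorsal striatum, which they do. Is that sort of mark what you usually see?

Yes, that is a normal needle track at one month. Astrocytes react wherever a needle has passed, leaving a narrow GFAP-positive scar that fades over the following months but may never quite disappear. A width of about 100 µm is unremarkable, and its being the same in PBS and fibril animals tells you it comes from the injection itself.

The brownish specks are almost certainly haemosiderin, the iron-containing pigment left in macrophages and microglia after they clear a tiny bleed. It can linger for months and needs no follow-up here.

Your mice recovered well and the tracks end in the dorsal striatum, so the pilot has done its job. I'd go ahead with the main cohort using the same coordinates, needle, volume and injection rate.

When you come to analyse that cohort, bear in mind that the pigment can pass for DAB staining, and that debris in the track can autofluoresce. A glance at the same spot in an adjacent no-primary section will settle any doubt. If you measure inflammation or inclusions near the injection, leave out a fixed margin around the track, say 200 µm on either side, in every group.

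It's worth photographing a well-placed track now and marking the tip on the matching atlas plate. That gives you a reference for checking placement in the later animals, when the scar will be fainter.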